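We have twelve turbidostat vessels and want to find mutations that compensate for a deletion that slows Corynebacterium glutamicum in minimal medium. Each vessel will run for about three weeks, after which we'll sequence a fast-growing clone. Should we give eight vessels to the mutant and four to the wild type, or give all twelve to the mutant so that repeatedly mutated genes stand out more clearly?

Run eight mutant vessels and four wild-type vessels. A turbidostat rewards faster growth in any strain, so a gene could be hit in every vessel simply through adaptation to the medium or apparatus. Four more mutant lines would raise its count without telling you whether the deletion had anything to do with it.

This problem is known in soft-agar selections of Listeria monocytogenes EGD-e. There, fliM mutates in wild type as well as in escapers of an rsbX deletion, and the probable suppressors are distributed among SigB-pathway genes. Check for the equivalent in your system as follows.

1. Found every vessel from a separate colony, and freeze both ancestors. Use the same medium, density setting, duration and clone-picking procedure throughout. The controls can reveal adaptation only if they undergo the selection.

2. Sequence one clone per vessel and both ancestors, looking for large deletions as well as small variants.

3. Ask which genes acquire changes in both backgrounds, without requiring identical alleles. Such genes do not need your deletion in order to be selected. A gene untouched in the controls is more likely to be specific to the mutant, although four vessels give only weak evidence of absence.

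4. Map the mutant lines' changes onto pathways, and look for a group that would counteract the defect. Three genes hit two or three times each may be a better lead than one hit eight times. Demote shared genes while leaving them on the map, because a real suppressor can also speed up wild type.

5. Introduce your best candidate and any shared mutation into the ancestral mutant, individually and in combination. Introduce the shared mutation into ancestral wild type too.

Measure growth rates in short cultures of the freshly built strains, before further mutants can spread. Assign suppression to the allele or combination that relieves the deletion's defect in that test.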